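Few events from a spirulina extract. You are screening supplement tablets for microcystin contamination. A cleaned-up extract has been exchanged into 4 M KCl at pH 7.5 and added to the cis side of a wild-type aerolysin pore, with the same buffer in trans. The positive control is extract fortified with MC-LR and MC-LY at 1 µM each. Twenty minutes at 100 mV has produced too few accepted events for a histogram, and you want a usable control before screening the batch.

Open the raw trace before fortifying further. Aerolysin captures microcystins readily and can hold them for hundreds of milliseconds. In excess, they cause two-level blockades that often fail to clear. An occupied pore yields few events, so a stronger spike would make matters worse.

Remake the controls separately, at final chamber concentrations of 50 nM MC-LR and no more than 25 nM MC-LY. Record both at 160 mV, because MC-LY leaves too slowly at 100 mV. Each event should have one level and return to baseline. Dilute again if events step or stick. If they are clean, just record longer, since less than one per second is workable.

Gather over 500 events per congener across at least three pores. Calculate blockade as 100 × (I₀ − I)/I₀, with I₀ the open current and I the blocked current. Fit Gaussians, and confirm extract peaks by spiking one standard at a time.

These concentrations have limited support and are not validated for supplements. Check them with an extraction blank and a dilution series of your extract.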